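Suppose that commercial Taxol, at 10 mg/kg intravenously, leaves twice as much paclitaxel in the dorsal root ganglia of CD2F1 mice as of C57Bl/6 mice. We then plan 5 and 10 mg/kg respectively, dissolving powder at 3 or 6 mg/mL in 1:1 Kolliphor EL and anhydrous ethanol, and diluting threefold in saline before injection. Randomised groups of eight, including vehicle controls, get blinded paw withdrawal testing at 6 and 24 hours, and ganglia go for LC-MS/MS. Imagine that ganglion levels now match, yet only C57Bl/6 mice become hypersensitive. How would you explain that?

Let's check what differs besides strain. Our dilutions give 1 and 2 mg/mL, so both strains receive 5 mL/kg with identical Kolliphor and ethanol loads. Vehicle effects on nerves and drug distribution are therefore matched, and our controls test for vehicle-induced hypersensitivity.

Could our homemade formulation deliver differently from Taxol? Precipitation or degradation could lower exposure, but we have essentially reproduced its composition, and we measure ganglion levels in these very animals. A modest formulation difference wouldn't undo that match.

What doesn't automatically cancel is exposure elsewhere, since C57Bl/6 mice get twice the dose. If the original difference reflected clearance, halving the CD2F1 dose also brings plasma exposure closer. If it reflected ganglion uptake, C57Bl/6 skin, axons and immune cells could see roughly twice as much drug. That could contribute, although it would have to straddle the response threshold to explain everything.

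Our likeliest explanation is therefore that C57Bl/6 mice are more susceptible at a given ganglion concentration, through their neuronal or inflammatory response. Total ganglion accumulation alone doesn't explain the difference. Before locating that susceptibility in the neurons themselves, we would measure plasma and nerve levels and test CD2F1 mice at 10 mg/kg.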